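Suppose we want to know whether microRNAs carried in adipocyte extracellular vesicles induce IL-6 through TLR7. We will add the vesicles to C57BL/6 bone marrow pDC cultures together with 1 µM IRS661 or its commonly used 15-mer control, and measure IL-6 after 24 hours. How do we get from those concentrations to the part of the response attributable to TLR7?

A quick subtraction would credit the vesicles with IL-6 caused by the control. Let V be the vesicle response with vehicle, C the control's contribution and B the amount blocked. Control minus IRS661 is (V + C) − (V − B) = B + C.

We therefore need C to be zero, yet the 15-mer alone strongly induces IL-6 here. Substitute an equimolar, fully phosphorothioated IRS661 scramble. Its own C remains to be measured, so compare both controls with vehicle, with and without vesicles, reading IL-6 and IFN-α. Subtract only when the scramble shifts neither cytokine in either condition.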